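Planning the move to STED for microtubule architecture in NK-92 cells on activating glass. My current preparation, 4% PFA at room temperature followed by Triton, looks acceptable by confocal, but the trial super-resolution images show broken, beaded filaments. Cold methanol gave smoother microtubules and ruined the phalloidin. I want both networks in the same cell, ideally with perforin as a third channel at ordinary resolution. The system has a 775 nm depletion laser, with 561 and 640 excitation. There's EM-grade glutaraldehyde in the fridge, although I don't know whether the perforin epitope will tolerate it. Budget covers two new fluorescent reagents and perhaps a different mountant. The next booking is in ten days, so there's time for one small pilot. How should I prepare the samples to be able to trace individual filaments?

Use the glutaraldehyde. PFA alone preserves microtubules poorly, and adding glutaraldehyde keeps them continuous while retaining phalloidin binding. Fix for 10 to 15 minutes at 37°C in 3% PFA with 0.1% glutaraldehyde in PHEM buffer, without rinsing first. Quench with fresh 1 mg/mL sodium borohydride for 7 minutes, permeabilize in 0.2% Triton for 10, and block in 3% BSA.

Buy a STAR RED secondary for tubulin and STAR 580 phalloidin, which both deplete at 775 nm. Put perforin on an existing 488 label, if you have that line, using a different primary host from tubulin. Stain tubulin overnight at 4°C, add phalloidin last, and mount #1.5H coverslips in ProLong Diamond without DAPI, curing for at least 24 hours.

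In the pilot, compare that fix with 0.05% glutaraldehyde and your current preparation, each at your usual and triple tubulin antibody concentration, since sparse labeling also causes beading. Confocal will show whether perforin survives, but try to borrow a few STED minutes to judge continuity.

If cytoplasmic haze obscures filaments, extract for 60 seconds in warm 0.25% Triton with 0.3% glutaraldehyde before fixing, accepting possible granule loss. If perforin fails, stain it on parallel PFA coverslips. Prepare the final samples two days before your booking, because phalloidin staining deteriorates in storage.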